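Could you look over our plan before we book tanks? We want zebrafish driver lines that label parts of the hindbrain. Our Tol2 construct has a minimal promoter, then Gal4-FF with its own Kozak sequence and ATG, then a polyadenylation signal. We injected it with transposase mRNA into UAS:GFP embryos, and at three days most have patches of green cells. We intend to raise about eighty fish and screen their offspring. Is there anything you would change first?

Go ahead with the construct you have.

The choice of activator becomes a serious concern when Gal4 lacks a start codon and can only be made as a fusion to a trapped protein. In that design, Gal4-FF can leave a small screen with no lines, probably because a weak activator, made at endogenous levels and attached to another protein, cannot drive a visible signal. There you would default to Gal4-VP16 and compare any weaker activator against it before raising fish.

Your Gal4-FF has its own ATG and is translated as a free protein. It works well in that form, so you have no reason to rebuild the vector or add an activator comparison.

Raise healthy injected embryos with clear fluorescence. When they mature, cross them to UAS:GFP fish and examine the offspring for hindbrain expression at the stages you care about. Outcross the positive fish to separate multiple insertions, confirm that each pattern is inherited, and map the insertions you want to keep by inverse PCR.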